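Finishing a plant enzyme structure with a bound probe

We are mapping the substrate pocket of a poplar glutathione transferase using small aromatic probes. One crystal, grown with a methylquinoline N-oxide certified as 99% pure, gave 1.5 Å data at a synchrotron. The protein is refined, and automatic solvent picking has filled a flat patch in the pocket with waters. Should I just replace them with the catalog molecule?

Best answer: Delete those waters and calculate a difference map before fitting anything. The certificate covers the bottle, and a quinoline N-oxide can rearrange, apparently in the beam, leaving its oxygen on a ring carbon. How often is unknown, as evidence is thin.

Orient the rings using their outline and the methyl group, then find the oxygen bump. If it adjoins nitrogen, keep the N-oxide. If it adjoins the neighboring carbon, refine the 2-quinolone and N-oxide separately and compare residual peaks. Deposit whichever the density supports, naming the starting probe too. If neither wins, retain the probe and record the doubt.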